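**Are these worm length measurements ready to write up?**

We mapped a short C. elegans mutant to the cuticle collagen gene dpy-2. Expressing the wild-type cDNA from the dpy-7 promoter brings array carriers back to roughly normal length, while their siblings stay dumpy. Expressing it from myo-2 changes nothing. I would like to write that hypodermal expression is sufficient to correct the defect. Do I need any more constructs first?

Your reading is sound. Extra constructs matter when a Smad fails to restore length under dpy-7 or rol-6. That negative can mislead, so one tries elt-3 and combinations with pharyngeal drivers before ruling out the tissue. You are expressing a structural component of the cuticle, for which collagen promoters remain appropriate, and it rescues.

Report the percentage increase over siblings for each line and state that hypodermal expression suffices. Since promoters have behaved differently from lab to lab, just make the usual check that your independent lines agree.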